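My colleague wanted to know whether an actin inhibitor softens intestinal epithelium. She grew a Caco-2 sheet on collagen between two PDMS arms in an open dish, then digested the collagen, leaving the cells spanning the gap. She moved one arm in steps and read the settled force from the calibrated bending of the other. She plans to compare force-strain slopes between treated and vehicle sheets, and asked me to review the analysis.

Her analysis is appropriate. Static stretch can miss an epithelium when an underlying PDMS membrane carries nearly all the load. In such chips, timing recoil against a cell-free baseline may reveal the tissue, although labs report mixed results and you would need to check by stripping a chip.

Here only cells span the gap, so the measured force passes through the tissue itself. She should fit settled force against strain over the linear range and compare slopes across independent sheets of similar width. A lower slope indicates softening.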